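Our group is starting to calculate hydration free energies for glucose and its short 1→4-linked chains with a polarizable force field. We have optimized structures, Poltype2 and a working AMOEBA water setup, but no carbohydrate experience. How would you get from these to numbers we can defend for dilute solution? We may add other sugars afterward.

The natural first move is to follow the established alcohol recipe, which reduces hydroxyl oxygen quadrupoles to 0.6 or 0.7. Skip that reduction here. It blunts the lone pairs at every hydroxyl, costing glucose around 5 kcal/mol of favorable hydration and longer chains still more.

Derive the multipoles by grid-based distributed multipole analysis, and keep both oxygen and hydrogen quadrupoles unscaled. Above all, inspect the final file, since the workflow may have reduced them automatically. Dividing each affected component by the factor used will undo that.

Run three independent free energy calculations per solute and report their spread. For glucose, combine 36% α with 64% β and expect something close to the customary −25.5 kcal/mol. That figure rests on a very low vapor pressure and is open to doubt, so also count hydrogen bonds to water. You want about 11, using a 3.5 Å donor–acceptor cutoff and angles above 145°.

Revalidate beyond roughly 0.5 mol/kg, since full quadrupoles aggravate slow diffusion at high concentration. Other sugars are untested, so try both 0.7 and 1.0 against independent data.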